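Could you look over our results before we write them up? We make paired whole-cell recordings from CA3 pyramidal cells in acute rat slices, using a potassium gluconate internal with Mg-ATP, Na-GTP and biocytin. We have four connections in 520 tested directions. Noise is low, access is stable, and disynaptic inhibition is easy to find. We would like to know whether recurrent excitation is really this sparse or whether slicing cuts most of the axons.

Test a third explanation first, which is that patching hides the connections. Pipettes approaching under pressure spill internal solution, and its ATP and GTP may suppress transmission before you record. Clean traces and healthy inhibition cannot exclude this. A circuit connected at 4–5% can read as 1% or less.

1. Interleave your usual internal with an ATP/GTP-free version in separate slices, matching age, temperature, subregion and cell spacing. Allow roughly 500 tested directions per condition.
2. Limit pressure and repeated approaches, and monitor rundown without nucleotides.
3. Divide connections by tested directions for each solution. Calculate the nucleotide-free to standard ratio, with intervals that allow for clustering by animal. A ratio clearly above one indicates masking.
4. Trace your fills. Frequent axon-to-dendrite contacts between apparently unconnected cells argue against cut axons, although not every contact is a synapse.
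5. If possible, cross-check with voltage imaging, which needs no pipettes.

The effect's size is uncertain and the spill mechanism is unproven. Until you have the comparison, report a detection rate, state your internal, and avoid calling the circuit sparse.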